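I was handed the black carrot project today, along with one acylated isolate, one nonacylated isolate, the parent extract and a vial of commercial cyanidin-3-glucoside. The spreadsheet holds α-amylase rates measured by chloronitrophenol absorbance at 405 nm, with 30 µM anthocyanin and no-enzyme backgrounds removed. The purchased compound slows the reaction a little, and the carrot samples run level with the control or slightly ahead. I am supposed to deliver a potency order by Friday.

My first impulse is to put the carrot samples last, but those faster rates bother me. Black carrot material can make product release look greater than it is, even after HPLC, and that could swallow a modest inhibition. The backgrounds don't protect me, since they contain no product whose signal could be altered.

What I need most is a rate measured without light, so I'll book the titration calorimeter. After verifying the anthocyanin concentrations, I'll equilibrate 1 mM substrate at 37 °C, alone or with each sample at 100 µM, including the commercial glucoside. One injection will bring enzyme to about 5 nM, and I'll follow the power back to baseline. An inhibitor should start lower and finish later while releasing about the same total heat.

I must also run 30 µM, or I could mistake a dose effect for interference. If inhibition appears there only by calorimetry, that method sets my order.

Reports from other labs conflict, so I have to check these batches without assuming that they inhibit or that acylation helps. I'll leave constants and mechanism for later.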